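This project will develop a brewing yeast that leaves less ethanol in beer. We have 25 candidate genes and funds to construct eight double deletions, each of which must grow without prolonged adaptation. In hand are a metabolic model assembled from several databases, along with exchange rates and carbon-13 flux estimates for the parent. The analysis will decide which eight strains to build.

The shortlist depends on viability calls, which we will make by Minimization of Metabolites Balance. Minimizing summed flux differences, absolute or squared, could discard good strains: multiplying a reaction's coefficients by θ divides its flux by θ, so notation influences which pairs appear lethal. In metabolite turnover, θ cancels.

1. We will split reversible reactions into nonnegative directions in the stoichiometric matrix S and parental fluxes w.
2. For every intracellular metabolite, including cofactors, turnover will be tₘ(v) = Σᵢ max(Sₘᵢ, 0)vᵢ.
3. For each pair, we will minimize Σₘ|tₘ(v) − tₘ(w)| under Sv = 0, bounds and deletions, forbidding simultaneous forward and backward flux if it appears.
4. Holding that optimum, we will break ties by minimizing Σ|vᵢ − wᵢ|/|wᵢ| over nonzero wᵢ.
5. Pairs with adequate biomass flux will be ranked by ethanol yield.

Growth must stay unchanged when reactions are rescaled along with their bounds and references. We will favor pairs that rank well across tied optima and equally plausible parental fluxes. Evidence for predictive accuracy is thin, so we will test two strains before building the rest.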